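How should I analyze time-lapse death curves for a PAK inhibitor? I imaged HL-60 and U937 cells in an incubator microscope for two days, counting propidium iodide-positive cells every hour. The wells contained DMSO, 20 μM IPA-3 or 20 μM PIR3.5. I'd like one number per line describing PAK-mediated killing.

Most people would take the area between the IPA-3 and PIR3.5 curves. However, PIR3.5 itself can kill most HL-60 cells, far exceeding IPA-3. Evidence is sparse, so compare both with DMSO in each line at 5, 10 and 20 μM. Wherever PIR3.5 kills, abandon the subtraction. IPA-3's mechanism remains undecided, and you need an unrelated inhibitor and PAK depletion. Exposure also shifts with line and density, so seed equally and measure unstained cells by cytometry after one hour (excitation 405 nm, emission 450 nm). Compare (treated − untreated mean fluorescence) / diameter³.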